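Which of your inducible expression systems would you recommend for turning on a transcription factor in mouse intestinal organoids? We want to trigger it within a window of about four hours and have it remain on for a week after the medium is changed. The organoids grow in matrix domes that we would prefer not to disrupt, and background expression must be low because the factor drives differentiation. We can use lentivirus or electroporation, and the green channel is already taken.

I'd use a tamoxifen-controlled Cre switch, because recombination keeps expression on after washout. Choose ERT2-Cre-ERT2 for its low background, paired with a lox-stop-lox cassette carrying your factor and mCherry. Deliver them by piggyBac electroporation, then pick clones that stay dark without inducer.

Start with 0.5 to 1 µM 4-hydroxytamoxifen for four hours. It diffuses into intact domes, and three ten-minute washes in warm medium help clear it. Expect protein to lag the pulse by several hours and only some cells to switch, so score mCherry at 24 and 48 hours against a vehicle control.

If too few switch, ordinary CreERT2 is more sensitive, though leakier. Both are permanent, so if the factor must turn off afterward, use Tet-On 3G and keep doxycycline in the medium all week.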